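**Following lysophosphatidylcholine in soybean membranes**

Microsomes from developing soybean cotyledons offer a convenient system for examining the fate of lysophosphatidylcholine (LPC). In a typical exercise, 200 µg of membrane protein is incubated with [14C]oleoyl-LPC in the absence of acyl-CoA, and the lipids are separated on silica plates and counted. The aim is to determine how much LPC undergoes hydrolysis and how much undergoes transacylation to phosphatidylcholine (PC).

The substrate dose must be set from the membranes themselves. The excess customary in enzyme assays can make free fatty acid the chief product and conceal transacylation.

First isolate the native LPC by TLC and determine it as methyl esters by gas chromatography with an internal standard. Safflower microsomes hold about 14 nmol/mg protein, but other tissues must be measured afresh. If a tube contains E nmol, supply A nmol of labelled LPC, with A equal to or just under E. Incubate at 30 °C, sampling for about 15 minutes. Because the effect of excess is not well characterised, include a series from 0.5E to 5E.

Count three bands. PC and its probable downstream product, diacylglycerol, together give T, and free fatty acid gives H. The proportion transacylated is T/(T + H).

Absolute amounts require the effective specific activity, S, which is the stock value multiplied by A/(A + E). Provided both pools mix and react alike, PC formed is approximately T/(2S). The result describes partitioning in vitro only.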